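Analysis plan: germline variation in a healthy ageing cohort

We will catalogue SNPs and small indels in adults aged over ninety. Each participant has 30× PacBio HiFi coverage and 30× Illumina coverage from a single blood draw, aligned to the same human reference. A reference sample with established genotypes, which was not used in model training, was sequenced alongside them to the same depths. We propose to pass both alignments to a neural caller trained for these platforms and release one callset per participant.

Joint calling will go ahead as proposed. Pooling platforms can reduce accuracy when shallow, error-prone long reads, such as 10× R9.4.1 Nanopore, are added to short reads that are already sufficient. In that setting, discordant indel alleles in repeats degrade otherwise reliable calls. Our long reads are HiFi at 30×, so they are both accurate and deep, and that source of harm is absent. Illumina data can be expected to improve modestly on HiFi-only indel calls, and we have no reason to discard either dataset.

For every participant, we will confirm coverage and sample identity, run the caller on both alignments, and apply the same quality filters before release.

Reported benefits differ among laboratories, so routine quality control will include the reference sample. We will call it from each platform and from both, and record SNP and indel F1 across the genome and in homopolymers, tandem repeats and duplications. The release notes will give (1 − joint F1)/(1 − better single-platform F1), for which a value below one confirms the benefit in our hands.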